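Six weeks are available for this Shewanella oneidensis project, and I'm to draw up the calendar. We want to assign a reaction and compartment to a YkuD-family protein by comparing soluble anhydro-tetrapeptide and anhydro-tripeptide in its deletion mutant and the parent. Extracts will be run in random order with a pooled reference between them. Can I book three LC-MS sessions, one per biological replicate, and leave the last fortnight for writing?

Drift between sessions is what people will ask about, but random order and the pooled reference let me deal with that.

The calendar's weaker assumption is that leftovers can tell me where they acquired their form. Pieces cut from a structure keep the modifications they had while in it. A change in those modifications can therefore look exactly like a change in how the pieces are processed later.

My leftovers come from peptidoglycan. In Acinetobacter baumannii, they become richer in tetrapeptide when a periplasmic L,D-transpeptidase stops making tripeptide stems, and also when the cytoplasmic L,D-carboxypeptidase stops trimming. Boiling cells mixes the two compartments anyway. I don't know that Shewanella follows suit, but if it does, I could spend the fortnight writing up a carboxypeptidase that isn't one.

The schedule has to separate an altered wall from failed trimming, which three repeats of this ratio won't do. In week one I'll start deleting the importer gene ampG in both backgrounds, since construction will be slowest. The first session will include UDP-MurNAc-tetrapeptide, whose accumulation would favour the carboxypeptidase. A blank there won't be decisive, because this species' Mpl might not attach tetrapeptides. The second will add digested sacculi, where depleted 3-3 links and tripeptide stems would favour a transpeptidase, though redundant enzymes could hide the loss. The third will cover cells and supernatants from the import-blocked pair, in which a cytoplasmic enzyme should make no difference to anhydro-tetrapeptide. Each comparison gets three cultures per strain, and writing waits for those results.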